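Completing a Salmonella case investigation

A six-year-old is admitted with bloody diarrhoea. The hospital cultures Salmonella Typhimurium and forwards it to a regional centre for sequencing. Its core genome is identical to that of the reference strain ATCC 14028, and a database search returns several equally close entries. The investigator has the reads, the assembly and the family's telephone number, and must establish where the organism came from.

It is tempting to blame a laboratory, on the assumption that a wild strain would have diverged. However, descendants of ATCC 14028 occur in patients, livestock, produce and rivers, and many match stocks exactly. Core-genome distance cannot establish origin, and dismissing matches can erase cases and hide food sources.

1. Keep three explanations open: contamination or mix-up, laboratory-acquired infection, and infection from food, animals or the environment.

2. Ask both laboratories which controls they actually use, and on which dates. Contamination is unlikely where the strain is absent, and more plausible where control and specimen were handled manually at the same time.

3. Compare the whole assembly with the reference and the other matches, first excluding contaminating DNA and sequencing controls. Engineered transposons or markers indicate laboratory origin. Newly acquired natural plasmids or prophages favour time outside, without proving it. Most genomes of either origin have neither, so absence is uninformative.

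4. Review the sources, dates and places of the database matches, confirming important details with submitters. Recovery by independent laboratories that do not use the strain supports real circulation.

5. Ask the family about food and animals, and whether household contacts work in laboratories, attend practical classes or transport biological waste. Lack of a laboratory link does not imply contamination.

6. Reculture the original stool or, preferably, have a fresh specimen tested independently. Resequencing the isolate would simply reproduce any earlier contamination.

Meanwhile, report that the lineage occurs both in laboratory stocks and in real infections, and that the source is unresolved. The child remains a provisional case unless independent evidence indicates contamination. Do not link her to other cases on similarity alone.

Contamination does happen, and the observational evidence gives no probability for an individual isolate. Evidence of circulation for other control strains is thin, so apply step 4 before extending this reasoning to them.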